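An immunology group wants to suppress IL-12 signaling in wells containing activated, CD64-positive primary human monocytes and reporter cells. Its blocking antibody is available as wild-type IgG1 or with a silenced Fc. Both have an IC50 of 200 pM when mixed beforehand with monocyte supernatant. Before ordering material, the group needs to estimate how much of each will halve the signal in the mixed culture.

Let B be the premixed IC50. Intercepting cytokine continuously secreted beside reporters imposes a penalty P, so the silenced IC50 is BP. CD64 anchoring supplies a compensating factor G, making the wild-type IC50 BP/G. Assuming P = 1 underestimates both.

For planning, take P ≈ G ≈ 10. This predicts 200 pM for wild type and 2 nM for silenced antibody. Allowing P up to 20 and hundredfold headroom, run twelve threefold dilutions from 400 nM. These factors are extrapolated from limited IL-23 evidence, so check each fitted IC50 against B.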